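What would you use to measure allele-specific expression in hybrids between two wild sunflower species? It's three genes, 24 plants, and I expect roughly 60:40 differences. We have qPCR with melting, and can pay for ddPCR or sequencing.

I'd use targeted amplicon sequencing. A 60:40 ratio is only about 0.6 cycles in qPCR, too close for comfort, and melting is only roughly quantitative.

First sequence the parents, or the hybrids' genomic DNA, to find informative exonic SNPs and invariant primer sites. Wild sunflowers are very polymorphic, so check carefully, and exclude paralogues. You need parental genotypes to assign alleles to species. Design 150 to 250 bp amplicons within one exon, so the same primers work on cDNA and genomic DNA.

Make two independent reverse transcriptions per plant, each from about 500 ng of DNase-treated RNA, and include controls without reverse transcriptase. Amplify each plant's genomic DNA too, as its 50:50 reference for correcting bias. Use about 25 cycles plus eight for indexing. Pooling the three genes gives 72 libraries, which fit a small MiSeq run at 5,000 reads per amplicon.

Aim for at least a couple of thousand template molecules per reaction, because extra reads cannot rescue low input. Sample the same tissue, stage and time of day, and treat plants as your replicates.

Choose ddPCR instead if each gene has one SNP shared across all hybrids, with clean flanks, and you want quick results without bioinformatics. It resolves 60:40 well, but needs two probes per gene and the same genomic controls.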